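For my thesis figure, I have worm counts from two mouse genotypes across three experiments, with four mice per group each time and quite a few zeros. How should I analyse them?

I'd use a negative binomial regression on the raw counts, with genotype and experiment as fixed effects and each mouse as one observation (12 per genotype). It suits skewed worm burdens and usually accommodates the zeros without a zero-inflated model.

1. Plot each experiment first to check that the genotype effect points the same way. Keep the zeros unless you have independent evidence that dosing failed.
2. In R, fit `MASS::glm.nb(worms ~ genotype + factor(experiment), data = d)`. Three experiments are too few to estimate a random effect well.
3. Test genotype with a likelihood ratio test against the model without it. Exponentiate its coefficient and report that ratio of mean burdens with its 95% confidence interval.
4. Check dispersion and excess zeros with the DHARMa package.

If the fit is poor, or one genotype is entirely zeros, use a rank test stratified by experiment (van Elteren). If your real question is clearance, compare the proportions of worm-free mice with an exact Cochran-Mantel-Haenszel test, although this usually has less power. Choose your main analysis before comparing P values.

For the figure, show every mouse, with a different symbol for each experiment and a line at the group mean. Use a linear or pseudo-log axis so the zeros stay visible, and give the number of worm-free mice in the legend.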